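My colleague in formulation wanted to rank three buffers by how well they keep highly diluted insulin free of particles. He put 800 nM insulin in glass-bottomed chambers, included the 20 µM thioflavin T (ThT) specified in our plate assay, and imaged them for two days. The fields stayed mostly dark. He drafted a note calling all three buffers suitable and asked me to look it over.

Repeat the imaging with 1 µM ThT before approving any buffer. The insulin spent two days with a 25-fold excess of a compound that binds aggregates and will be absent from the real formulation. Dark fields could mean that the buffers work or that the dye itself restrained assembly. With dilute full-length p53, 10 µM is enough to inhibit, while 1 µM shows individual particles without significant interference. Those figures may not carry over to insulin, so he should test them.

In each buffer, he should incubate insulin with 0, 0.5, 1, 5, 10 and 20 µM ThT, taken from a stock whose absorbance was read after filtering. At the end, he should top every sample up to 20 µM, so that unequal staining cannot disguise unequal growth. The working concentration is the smallest that shows particles live while leaving their number, area and brightness like those grown without dye.

If the spots are dim, he should average about fifty 50 ms frames and apply a bandpass filter before considering more ThT.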